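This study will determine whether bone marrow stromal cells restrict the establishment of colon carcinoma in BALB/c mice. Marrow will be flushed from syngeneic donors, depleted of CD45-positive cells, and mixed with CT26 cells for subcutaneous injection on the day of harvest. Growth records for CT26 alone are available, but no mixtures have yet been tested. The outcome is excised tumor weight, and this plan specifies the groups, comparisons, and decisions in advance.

The primary comparison will be one stromal cell per ten tumor cells versus tumor cells alone. In melanoma, suppression can be distinct at that ratio, small at equal numbers, and lost at a twofold excess, so starting high and escalating risks missing it. Support is limited and mixed across laboratories, and we will therefore check the dose response in CT26.

1. Fix the tumor inoculum at 10⁶ cells. Randomize about twelve mice each to 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells. Add 3 × 10⁴ if resources allow, because the best dose may be lower.

2. Weigh tumors blind to group at about two weeks, subject to humane endpoints. Estimate each dose's difference from control with a 95% confidence interval. Do not pool doses or fit a single linear trend, since either could conceal a low-dose effect.

3. If a high dose shows nothing, base the next decision on the low-dose arm. Do not add stroma or reduce tumor cells. Poor stromal persistence will not justify escalation either, because the cells may act early.

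4. Confirm the best dose in an independent experiment. Test specificity with equal numbers of CD45-positive cells or tumor-derived fibroblasts.

5. After confirmation, compare CD31-positive and CD31-negative fractions, dividing the latter by CD105. Cells lacking both markers are the leading candidates.

6. Measure Ly6G-positive cells in tumors. Test their role with four groups, crossing Ly6G depletion or isotype treatment with the presence or absence of stroma. Depletion alone can shrink tumors, so estimate the stromal effect within each antibody treatment and compare the two estimates.

7. Report both ratios and absolute numbers, which a fixed tumor inoculum cannot separate. Restrict any negative conclusion to the doses tested, and make no claims about cultured stroma or established tumors.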